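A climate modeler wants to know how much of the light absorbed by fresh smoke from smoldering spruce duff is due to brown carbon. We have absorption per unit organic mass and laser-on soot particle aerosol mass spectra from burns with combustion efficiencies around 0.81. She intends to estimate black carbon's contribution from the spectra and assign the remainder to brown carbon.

Per unit organic aerosol (OA), brown carbon absorption equals total absorption minus black carbon's mass absorption cross section times BC/OA. Any false black carbon (BC) therefore erases brown carbon.

The laser probably chars smoldering organics, producing C₅⁺ especially, plus larger clusters. If these form nine tenths of the signal, summing everything makes the subtraction tenfold too large.

Hence use BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with nitrate-equivalent signals, a four-ion relative ionization efficiency (RIE) and collection efficiency (CE). Divide by simultaneous laser-on OA. Validation is sparse, so confirm that ratio with thermal-optical filters.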